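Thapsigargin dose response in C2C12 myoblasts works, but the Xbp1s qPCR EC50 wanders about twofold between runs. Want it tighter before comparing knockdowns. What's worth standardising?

Standardise cell density and thapsigargin handling first, since this potent, sticky drug's effective dose depends on cell number, serum and plastic. Twofold drift is fairly ordinary, though.

- Seed counted cells within a narrow passage range and treat at 50 to 60% confluence, before differentiation starts.
- Dose at a fixed time, at least 24 hours after any replating, since spreading transiently raises Xbp1 splicing in some lines and could shift your baseline.
- Use single-use stock aliquots, make serial dilutions in DMSO, and add to medium just before dosing, keeping final DMSO at 0.1%.
- Fix the serum lot, medium volume, time since feeding and exposure, say four hours.
- Fit eight to ten doses covering both plateaus, normalising Xbp1s to total Xbp1.

Most importantly, run the non-targeting control alongside every knockdown from the same dilution series. Comparing paired log EC50s across three or four runs cancels much of the drift. Compare maxima too, as a knockdown may change only those.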